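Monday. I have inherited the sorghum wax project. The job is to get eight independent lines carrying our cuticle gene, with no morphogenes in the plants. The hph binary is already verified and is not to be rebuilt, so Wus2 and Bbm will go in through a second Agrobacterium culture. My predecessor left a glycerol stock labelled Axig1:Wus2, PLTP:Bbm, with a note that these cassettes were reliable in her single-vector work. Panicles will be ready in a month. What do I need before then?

I must first get a vector with PLTP driving both Wus2 and Bbm. Her cassettes only had to stimulate the cell they sat in. I want plants from the cells next door, which have the cuticle gene alone, so I need enough WUS protein to reach them. Axig1 is weak and could leave me with nothing, even with Bbm strongly expressed. The evidence blaming the promoter is thin, so I will give her stock a few plates under the same selection and compare trait-positive, morphogene-free events. The main batch gets PLTP:Wus2.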